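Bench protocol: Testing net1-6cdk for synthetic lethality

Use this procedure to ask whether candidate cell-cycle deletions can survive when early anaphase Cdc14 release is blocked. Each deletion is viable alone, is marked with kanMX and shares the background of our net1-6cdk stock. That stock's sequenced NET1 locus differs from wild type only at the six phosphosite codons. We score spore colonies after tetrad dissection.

Rebuilding is needed when an allele also carries a tag, which can combine with substitutions to change an interaction. This stock has only the substitutions, so use it directly.

1. Cross it to each deletion and dissect tetrads, which supply matched sibling controls.
2. Score kanMX by drug resistance and net1-6cdk by sequencing, since the latter is unmarked.
3. Infer the genotypes of dead spores from their surviving sisters, because spores also die at random. Consistently dead doubles alongside healthy singles indicate synthetic lethality between the deletion and the substitutions.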